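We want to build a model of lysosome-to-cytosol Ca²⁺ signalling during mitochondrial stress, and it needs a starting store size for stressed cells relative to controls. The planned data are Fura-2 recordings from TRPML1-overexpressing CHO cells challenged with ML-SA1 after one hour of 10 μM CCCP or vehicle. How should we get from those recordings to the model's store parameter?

Start with what generates a peak. As a simplified approximation, the agonist response is M ∝ S × A × C, where S is stored Ca²⁺, A is evoked channel activity, and C grows as cytosolic clearance weakens. Dividing treated by vehicle values gives:

M ratio ≈ S ratio × A ratio × C ratio.

The peak ratio equals the store ratio only if the other factors multiply to one. GPN bypasses TRPML1, so its response lacks the A term and serves as a rough store proxy.

With your treatment, the GPN ratio falls below one while the M ratio rises above one. Oxidative sensitization, which would raise A, is the probable explanation. Setting S from M would push the parameter in the opposite direction from its proxy.

Therefore, record each probe on its own sister coverslip in Ca²⁺-free solution with 1 mM EGTA. Neither expression identifies a route of Ca²⁺ loss, so divergence cannot justify a TRPML1 leak term. Enter the GPN ratio as a provisional store estimate, uncalibrated against luminal Ca²⁺, and fit the ML-SA1 response separately.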